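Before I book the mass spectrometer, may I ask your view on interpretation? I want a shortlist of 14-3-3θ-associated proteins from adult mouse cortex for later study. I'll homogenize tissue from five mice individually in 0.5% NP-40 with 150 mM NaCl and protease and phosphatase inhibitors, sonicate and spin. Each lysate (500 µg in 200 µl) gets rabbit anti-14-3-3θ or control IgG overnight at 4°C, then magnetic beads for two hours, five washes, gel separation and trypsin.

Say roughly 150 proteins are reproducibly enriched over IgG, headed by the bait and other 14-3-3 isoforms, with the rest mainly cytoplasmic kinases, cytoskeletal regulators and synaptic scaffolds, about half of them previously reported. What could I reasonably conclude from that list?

Having the bait and other isoforms at the top makes sense, since 14-3-3 proteins heterodimerise. Reproducible enrichment over IgG across five mice argues against ordinary bead stickiness, and recovering about 75 known partners suggests that the pull-down is working.

I do wonder about proteins first meeting in the lysate, since they have all night to bind. That would mislead you most if the list were full of proteins normally sealed away from the bait, such as those of the mitochondrial matrix or ER lumen. But 14-3-3θ is abundant in the cytoplasm and present at synapses, where your kinases, cytoskeletal regulators and scaffolds also reside. A few may bind after lysis, but that doesn't undermine a shortlist for later study.

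You could reasonably conclude that you have about 150 credible candidates that associate with 14-3-3θ, directly or through complexes, in adult cortical extracts. Roughly half are potentially new, and the set points towards kinase signalling, cytoskeletal control and synaptic organisation. I would book the instrument.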